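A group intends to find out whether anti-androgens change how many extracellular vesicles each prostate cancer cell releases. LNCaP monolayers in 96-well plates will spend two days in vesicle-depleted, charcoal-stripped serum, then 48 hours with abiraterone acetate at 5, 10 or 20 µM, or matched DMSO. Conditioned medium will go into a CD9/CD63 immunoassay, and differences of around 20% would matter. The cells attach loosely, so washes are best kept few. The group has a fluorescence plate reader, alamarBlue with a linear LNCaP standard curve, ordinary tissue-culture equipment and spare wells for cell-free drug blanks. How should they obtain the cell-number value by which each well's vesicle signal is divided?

AlamarBlue fluorescence measures how much resazurin a well reduces during the incubation, which is cell number multiplied by reducing activity per cell. To use it as a denominator, I need that activity to be the same with and without abiraterone. The linear standard curve shows proportionality in the cells used to make it, but says nothing about treated cells.

Cell-free blanks would reveal whether the drug fluoresces or reduces the dye itself. They cannot reveal a change in metabolism, and that is a real risk here. Androgen signalling regulates LNCaP metabolism, and micromolar abiraterone may have additional effects on cellular enzymes. Stripped serum lowers the androgen background without excluding these. If reduction per cell fell by 17%, unchanged vesicle release would appear to rise by 20%, exactly the size of effect they care about. Matched DMSO would not correct it, and a dose response would only make it more persuasive.

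Total protein has a similar weakness because cell size can change. DNA fluorescence is closer to cell number, though it shifts with cell-cycle distribution and needs another reagent. Fixing and staining involves washes that could preferentially remove treated cells.

Direct counting avoids those assumptions, and ordinary tissue-culture equipment should include a haemocytometer. Its drawbacks are labour and sampling error, but there are only a few conditions. Counting about 400 cells gives roughly 5% sampling error per well, which replicate wells can reduce further. Loose attachment helps, since the cells should come off readily without a preliminary wash if enough dissociation reagent is used.

I would have them collect the medium at 48 hours, dissociate each well in a small known volume, disperse the clumps, and count with trypan blue, dividing each vesicle signal by that well's viable count. As the one precaution, they should gently spin the collected medium before the immunoassay and return any pelleted cells to the corresponding count, so that drug-induced detachment does not masquerade as greater release per cell. The alamarBlue step can be dropped.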